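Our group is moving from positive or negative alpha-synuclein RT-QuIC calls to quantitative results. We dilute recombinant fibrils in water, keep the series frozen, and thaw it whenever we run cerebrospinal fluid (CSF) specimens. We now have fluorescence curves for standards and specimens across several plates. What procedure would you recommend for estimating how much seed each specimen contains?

A lag is the time seeds need to grow into a detectable signal, so it reflects their activity and surroundings as well as their amount. Snap-freezing and thawing fibrils in water can raise that activity after one cycle, and further after five, with the largest gains at low concentrations. Fibrils in CSF show no obvious change. Your standards may thus be accelerating, which would push specimen estimates downward.

Most importantly, stop calibrating with frozen water dilutions. Freeze the concentrate in single-use portions and prepare specimen standards in seed-negative CSF.

Next, add an equal dose to water and to negative CSF from several people. Whether CSF helps or hinders seeding varies between laboratories, and differences between donors make quantities approximate.

Then test your own handling, because the effect is thinly documented and may not extend to slow freezing. Give full series in each diluent zero, one or five cycles. Run them together with replicates and unseeded wells, on three independent occasions. The seeds' own thioflavin T signal cannot substitute, since it can fall while activity rises.

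Finally, fit lag = a − b × log10(C) where linear, compare slopes as well as offsets, and read specimens from the CSF curve.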